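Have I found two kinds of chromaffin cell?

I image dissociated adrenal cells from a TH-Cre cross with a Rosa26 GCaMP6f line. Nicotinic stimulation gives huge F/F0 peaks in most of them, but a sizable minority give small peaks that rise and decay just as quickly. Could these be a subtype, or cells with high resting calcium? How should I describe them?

The usual first move is to sort by F/F0, trusting it to cancel expression. That can fail in very dim cells, probably because autofluorescence inflates F0, although this mechanism remains untested. Even your Rosa26 line can express unevenly with TH-Cre.

Plot the peaks against background-subtracted baselines taken at identical settings. High resting calcium predicts bright small responders. If yours are faint, their normal kinetics favor weak expression, which you can check by GFP immunostaining. Describe them separately as having low basal GCaMP fluorescence, and consider Sox10-Cre for more even labeling.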